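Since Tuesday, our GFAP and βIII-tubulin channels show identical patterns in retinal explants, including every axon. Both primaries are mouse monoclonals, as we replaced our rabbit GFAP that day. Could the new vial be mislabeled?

The vial is probably fine. With two mouse primaries, your anti-mouse secondary binds both, so the stains can't be separated. A leftover anti-rabbit secondary should leave its channel blank, so identical patterns suggest both secondaries are now anti-mouse.

1. The simplest fix is returning to rabbit GFAP, or using chicken, with a matching cross-adsorbed secondary.
2. To keep both monoclonals, check their isotypes. Tuj1 is IgG2a and the common GFAP clone GA5 is IgG1, so subclass-specific secondaries would separate them.
3. If the subclasses match, use directly conjugated primaries.

To check the vial, stain a spare piece with the new GFAP alone. You should see astrocytes and reactive Müller glia without axons. Repeat the double stains done since Tuesday on fresh samples, since image processing can't separate them.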